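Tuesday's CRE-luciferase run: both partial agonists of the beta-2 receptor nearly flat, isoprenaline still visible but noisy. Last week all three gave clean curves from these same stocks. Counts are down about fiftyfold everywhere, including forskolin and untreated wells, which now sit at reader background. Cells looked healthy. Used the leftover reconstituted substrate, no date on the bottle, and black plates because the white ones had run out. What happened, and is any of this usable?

You most likely lost light through both degraded substrate and black plates. Black plates commonly give around tenfold less signal than white ones, and old reconstituted reagent could account for the rest. The drop in forskolin and untreated wells points to detection, with the partial agonists' smaller responses disappearing into the noise.

To check, lyse some forskolin-stimulated cells and compare old and fresh substrate in black and white plates, borrowing a white one if necessary. If fresh substrate in white plates is still dim, check the reader's gain, integration time and filters, then reporter expression or transfection.

Tuesday's run shows qualitatively that isoprenaline worked, but don't use it for potency or relative efficacy, or to call the partial agonists inactive. With untreated wells at background, fold induction is meaningless too.

Repeat with the same compound stocks, fresh substrate and white plates, and freeze spare reagent in dated, single-use aliquots as the manufacturer directs. If you already have cells in black plates, transfer the lysates to white ones for reading.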